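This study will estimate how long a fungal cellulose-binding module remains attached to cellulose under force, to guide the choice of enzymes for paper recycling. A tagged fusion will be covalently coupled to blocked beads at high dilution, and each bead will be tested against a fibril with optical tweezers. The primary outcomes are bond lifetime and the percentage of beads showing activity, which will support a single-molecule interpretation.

Only beads with two or more loaded events will be classed as active or supply lifetimes. Single-event beads will be tabulated separately and remain in the denominator. Despite covalent coupling, they may carry adsorbed protein that detaches under load, inflating activity and possibly shortening lifetimes. Because this is untested for our module, we will process beads lacking the coupling ligand identically, including incubation with the entire fusion. If these meet the criterion, we will strengthen washing or raise it. The criterion will not apply if pulling proves irreversible or rebinding unobservably slow.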